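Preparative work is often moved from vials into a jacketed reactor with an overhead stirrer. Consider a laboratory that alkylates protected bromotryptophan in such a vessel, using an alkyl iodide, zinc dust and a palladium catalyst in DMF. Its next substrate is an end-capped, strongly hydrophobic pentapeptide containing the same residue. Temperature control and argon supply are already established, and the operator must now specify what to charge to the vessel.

The solvent should be reconsidered first. Peptides that dissolve poorly in DMF tend to stall and debrominate during Negishi coupling, and raising the jacket temperature is no dependable cure. DMSO dissolves them and permits coupling, but performs best as the minor component. Charge three volumes of dry, degassed DMF to two of DMSO, having confirmed dissolution at the intended concentration. Because this ratio rests on few examples, first compare it with 3:1 in vials. Choose by separate LC-MS integrals for product, bromide and debrominated peptide, since total conversion conceals bromine loss.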